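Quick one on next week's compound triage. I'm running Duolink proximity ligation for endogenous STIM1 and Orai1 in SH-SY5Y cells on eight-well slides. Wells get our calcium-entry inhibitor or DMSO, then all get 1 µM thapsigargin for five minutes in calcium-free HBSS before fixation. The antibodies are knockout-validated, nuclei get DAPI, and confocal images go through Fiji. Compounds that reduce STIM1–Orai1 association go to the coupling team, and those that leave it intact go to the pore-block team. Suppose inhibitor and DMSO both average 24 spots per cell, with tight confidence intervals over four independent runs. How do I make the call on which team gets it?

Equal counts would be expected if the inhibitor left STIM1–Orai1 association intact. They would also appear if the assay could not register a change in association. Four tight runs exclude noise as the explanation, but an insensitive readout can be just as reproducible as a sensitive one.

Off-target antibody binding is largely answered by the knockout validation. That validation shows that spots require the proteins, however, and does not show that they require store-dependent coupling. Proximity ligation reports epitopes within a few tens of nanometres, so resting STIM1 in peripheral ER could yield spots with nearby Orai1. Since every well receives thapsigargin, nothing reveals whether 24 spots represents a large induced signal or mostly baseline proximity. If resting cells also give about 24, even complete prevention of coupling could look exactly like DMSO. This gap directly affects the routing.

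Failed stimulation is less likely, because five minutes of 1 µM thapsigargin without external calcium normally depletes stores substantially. Successful depletion still does not establish that added association produces added spots. STIM1 and Orai1 concentrate in small ER–plasma membrane junctions, where neighbouring ligation products may be inseparable by confocal microscopy. Twenty-four well-spaced objects could thus contain very different amounts of signal. Their area and intensity could register a difference that counting discards.

Whether this happens in a given system is learned only by trying it. In SH-SY5Y cells, thapsigargin can enlarge spots with no change in number, although the evidence is thin and other laboratories get higher counts for reasons not yet tested. A resting comparison would settle the choice locally and also supply the missing baseline.

Measure spot area and integrated intensity before assigning the compound, because equal counts may conceal reduced association. Use identical imaging and threshold settings, and include unstimulated DMSO wells to fix beforehand whether area, intensity or count best reports depletion. Send the compound to the coupling team if it blunts that response, and to the pore-block team if the response, including spot size, is intact.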